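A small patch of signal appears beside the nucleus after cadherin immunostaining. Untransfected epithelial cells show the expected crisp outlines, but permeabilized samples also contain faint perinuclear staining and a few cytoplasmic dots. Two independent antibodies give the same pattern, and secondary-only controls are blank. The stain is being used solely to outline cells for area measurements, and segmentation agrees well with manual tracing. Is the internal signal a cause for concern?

No, this is a normal cadherin pattern. Newly made protein passes through the Golgi beside the nucleus, and surface cadherin is continually internalized into endosomes, which accounts for the patch and dots once permeabilization lets antibodies in. Agreement between two antibodies, with blank secondary controls, supports it being real intracellular cadherin.

Since your segmentation matches manual tracing, carry on with the area measurements. Keep the staining and imaging settings consistent, and glance at a few mask overlays from each new condition, particularly any treatment that weakens junctions. There is no need for extra controls or for removing the internal signal.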